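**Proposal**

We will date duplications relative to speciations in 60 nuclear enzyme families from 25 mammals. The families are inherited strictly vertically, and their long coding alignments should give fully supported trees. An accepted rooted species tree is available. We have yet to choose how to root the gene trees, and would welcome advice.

**Review**

The obvious choice, taking the root with the cheapest reconciliation, calls for thought whenever one kind of event can account for almost any conflict. In bacteria, cheap transfers probably let false roots fit. There, loss/duplication/transfer costs of 1/2/5 beat 1/2/3, and with abundant transfer, or moderate transfer combined with appreciable tree error, minimal ancestor deviation does better still.

Strict vertical inheritance removes that difficulty. There are no transfers to push roots tipward, and the model needs no transfer event to price. The topologies should also be sound. Use ordinary duplication-loss parsimony: score every branch as a possible root, keep the cheapest, and read the duplications from that reconciliation.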